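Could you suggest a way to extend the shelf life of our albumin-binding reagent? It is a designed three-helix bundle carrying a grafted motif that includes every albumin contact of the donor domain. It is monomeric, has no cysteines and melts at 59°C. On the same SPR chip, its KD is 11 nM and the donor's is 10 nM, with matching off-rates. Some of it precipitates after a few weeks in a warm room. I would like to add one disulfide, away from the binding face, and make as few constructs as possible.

Your plan is sound, and you can choose the site on ordinary stability grounds.

A wider search matters when a graft binds more weakly than its contacts should allow. The helices may then be folded but misaligned, and even a distant crosslink can change affinity greatly by repositioning them. Your bundle, however, has all the donor's contacts and already matches its KD and off-rate. There is no shortfall for better alignment to recover, so you do not need a panel of locations to search for affinity.

1. Search your model for residue pairs on different helices with Cβ separations of about 3.5–4.5 Å. Keep those that can form a disulfide with χ3 near ±90°, since a strained bond may give little stabilization.
2. Remove any pair that would replace an albumin contact or a residue that shapes the motif.
3. Order the pair with the best geometry away from the binding face. Keep the runner-up in reserve, because modeled disulfides do not always form well.
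4. Purify the protein and allow it to oxidize. Confirm that free thiols are gone, and use a nonreducing gel and size exclusion to exclude disulfide-linked dimers.
5. Measure its melting temperature without reducing agent. Then store it beside the parent in the warm room, at the same concentration and in the same buffer, and compare how much soluble monomer remains over several weeks. This is the deciding test, since a higher melting temperature does not guarantee less precipitation.
6. Run your usual SPR series on the variant and parent together to confirm that the substitutions did no harm.

If the variant stores better and still binds at about 10 nM, adopt it. Otherwise, make the reserve construct and repeat the same checks.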